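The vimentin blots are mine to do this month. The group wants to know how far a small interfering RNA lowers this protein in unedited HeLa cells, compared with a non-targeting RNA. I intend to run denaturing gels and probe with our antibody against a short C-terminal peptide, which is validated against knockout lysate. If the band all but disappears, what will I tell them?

Could the protein be there but invisible? That happens on Plasmodium falciparum blots, where serum against the tail of the protein MTRAP misses it once the degradation tag DDtm is fused to that tail. But that involves an altered protein. My cells are unedited, and the RNA only reduces production, so any remaining vimentin has the ordinary C-terminus that our antibody recognises.

I will measure bands in the linear range, correct for loading, and report 1 − (targeting RNA signal / control RNA signal) as the knockdown.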